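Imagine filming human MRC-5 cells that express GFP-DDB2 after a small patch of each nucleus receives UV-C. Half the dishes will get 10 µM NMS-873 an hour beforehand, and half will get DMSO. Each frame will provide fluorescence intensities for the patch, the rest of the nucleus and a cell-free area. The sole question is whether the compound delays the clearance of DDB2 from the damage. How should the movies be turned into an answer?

Begin with what produces the signal. GFP fluoresces whether or not DDB2 carries ubiquitin, so intensity above background tracks the local amount of protein.

Pretreatment becomes a problem when the quantity sought is ubiquitylation. NMS-873 suppresses that modification of DDB2 after UV in human cells, even while more DDB2 builds up at lesions. Labs differ in their results, so someone measuring conjugates should compare drug and vehicle with and without UV, and abandon pretreatment if induction falls. Here, however, the question is only whether the compound delays clearance. A delay counts whether it comes from blocked extraction, lost ubiquitylation or both, so the planned pretreatment is right.

The calculation follows from the images.

1. Call the mean patch intensity S(t), the undamaged nuclear intensity N(t) and the cell-free background B(t). Background adds to both cellular readings, so subtract it from each.

2. Expression level and general bleaching scale both corrected readings by roughly the same factor. Cancel it by taking R(t) = [S(t) − B(t)] / [N(t) − B(t)].

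3. The patch contains some DDB2 before irradiation. Remove that contribution to obtain the enrichment due to damage, E(t) = R(t) − R(before UV).

4. A brighter patch stays visible longer even if it fades at the same relative rate. Separate amount from timing by calculating F(t) = E(t) / E(peak).

5. For each cell, record the time from the peak until F reaches 0.5. If it never gets there, record the time as longer than the observation period, since discarding that cell would hide slow clearance.

6. Cells in a dish share their handling, so take the median for each dish and compare treatments across independent experiments.

Pretreat and film as planned. If the half-clearance times are consistently longer with NMS-873, conclude that it delays DDB2 clearance. If they are not, report that no delay was detected.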